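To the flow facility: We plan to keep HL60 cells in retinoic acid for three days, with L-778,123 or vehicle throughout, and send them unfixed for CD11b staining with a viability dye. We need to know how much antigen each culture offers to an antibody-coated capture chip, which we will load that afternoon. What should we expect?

Your drug can affect a step between a cell's decision and its visible sign, and whenever that happens, a missing signal can be mistaken for a missing process. The distortion can run either way: degrading gene-activating cofactors can raise production of an introduced protein, possibly hiding its weaker binding to chromosomes. Continuous L-778,123 lowers surface CD11b, probably by hindering transport, in cells that are still differentiating. A claim about differentiation would therefore need granulocytic mRNAs and a washout.

That error requires the stain to stand for something else, however. Your chip binds exposed CD11b, which is exactly what we measure, and protein that never reaches the surface is unavailable to both. Expect the drug-treated culture to offer less antigen. Book the standard surface stain, gate on live single cells, and compare intensities at face value.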